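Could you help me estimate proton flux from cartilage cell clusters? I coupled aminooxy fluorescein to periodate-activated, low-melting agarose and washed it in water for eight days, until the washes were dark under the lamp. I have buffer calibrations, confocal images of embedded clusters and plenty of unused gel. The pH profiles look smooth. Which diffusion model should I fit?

Before fitting, establish that your indicator stays put. After eight days in water, something like half the signal could be unbound dye, even with dark washes. It can migrate and affect the cells, distorting the gradients that determine flux.

Purify your unused gel away from light. For 150 mg dry agarose, rinse with water, acetone and a little DMSO, then dissolve completely in 20 mL DMSO. Add acetone until precipitation ends, filter, rinse with acetone and soak overnight in 200 mL acetone. Rinse with water and acetone, air-dry for two days and recast from boiling water.

Test the gel by fluorescence recovery after photobleaching. Bleach several 10 µm spots and follow them for 500 seconds, extending one to 1–2 hours. Divide the intensity regained by the intensity lost to bleaching. The plateau estimates the mobile fraction and should be indistinguishable from zero. Keep some water-washed gel as a positive control, and purify again if the new gel recovers.

Then recalibrate, image fresh clusters and fit a radial diffusion model that includes buffering.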